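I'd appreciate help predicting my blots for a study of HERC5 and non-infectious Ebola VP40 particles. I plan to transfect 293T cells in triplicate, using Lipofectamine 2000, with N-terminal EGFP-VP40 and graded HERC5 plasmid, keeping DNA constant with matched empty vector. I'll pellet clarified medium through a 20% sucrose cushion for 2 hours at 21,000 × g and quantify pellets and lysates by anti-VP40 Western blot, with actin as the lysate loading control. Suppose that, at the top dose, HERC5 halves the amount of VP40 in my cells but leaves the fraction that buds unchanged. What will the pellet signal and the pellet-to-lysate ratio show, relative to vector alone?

Your prediction depends on whether anything besides VP40 abundance differs between the HERC5 and vector samples. Total DNA, backbone, lipid and processing are matched, which leaves little room.

The EGFP tag is one candidate, since it is bulky and could change budding or offer HERC5 an extra target. However, the same fusion is in both arms, and N-terminally tagged VP40 does form particles, so any fixed penalty on budding cancels. To change the ratio, the tag would have to affect release differently when HERC5 is present, which your premise of an unchanged budding fraction excludes. It bears on extending the finding to native VP40, but not on these numbers.

Recovery and detection also need to cancel. The spin may not collect every particle, and pellets and lysates represent different shares of each culture, so the absolute ratio is arbitrary. Those factors drop out on normalising to vector unless HERC5 substantially changes how particles sediment, and nothing here suggests that. A saturated band would compress a twofold difference, but ordinary exposure within the linear range handles it.

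Finally, the lysate is corrected to actin, whereas the pellet reflects the whole well. If HERC5 reduced cell number, the pellet would fall further and mimic a release defect. It would take losing about half the cells to produce a false twofold effect, which is unlikely with matched transfections and would be obvious in the wells and in total lysate protein.

At the top dose, you should therefore see a pellet signal about 50% of vector alone, an actin-normalised lysate signal also about 50%, and a pellet-to-lysate ratio of about 1.0 relative to vector. At intermediate doses, the two signals should decline together while the ratio stays flat. That pattern means fewer particles because there is less VP40 available, with no separate block to release.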